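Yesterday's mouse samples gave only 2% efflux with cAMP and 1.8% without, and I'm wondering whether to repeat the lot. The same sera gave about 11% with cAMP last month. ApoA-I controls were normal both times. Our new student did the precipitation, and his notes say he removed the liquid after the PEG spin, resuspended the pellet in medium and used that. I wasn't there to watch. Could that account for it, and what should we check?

Yes, that would account for it. PEG precipitates the apoB lipoproteins and leaves HDL and lipid-poor apoA-I in the supernatant. If his notes are right, he discarded the acceptors you wanted, which fits the low efflux. The normal apoA-I controls show that the cells were working.

1. Ask him to walk you through what he did, and whether he kept the liquid. If it was saved and refrigerated, you may be able to use it.
2. Precipitate fresh aliquots of two or three sera together. Follow last month's recipe, typically 40 µL of 20% PEG per 100 µL serum, 20 minutes' incubation, then 30 minutes at about 10,000 g and 4°C.
3. Run the supernatants and resuspended pellets with and without cAMP, alongside apoA-I. Supernatants near 11% with cAMP and pellets near 2% would settle it. Judge recovery by total efflux and induction by apoA-I, since cAMP may add little even with properly prepared mouse serum.

Then repeat the whole set, since yesterday's values can't be corrected. If he confirms using the pellet and serum is scarce, go straight to the full repeat. Should properly prepared supernatants still read low, check the PEG concentration, final serum dilution and freeze-thaw history.

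It's an easy mistake, since so many protocols keep the pellet. Add "keep the supernatant, which contains the HDL" to yours, and have him label the receiving tubes before the spin.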